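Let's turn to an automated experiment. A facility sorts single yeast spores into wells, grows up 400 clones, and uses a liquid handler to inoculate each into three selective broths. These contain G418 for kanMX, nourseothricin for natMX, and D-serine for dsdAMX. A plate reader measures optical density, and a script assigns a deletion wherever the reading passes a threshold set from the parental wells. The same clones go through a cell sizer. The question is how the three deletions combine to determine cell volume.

The reader gives you three decimal places, but it is still inferring a genotype from growth in D-serine. That growth depends on uptake and nitrogen supply as well as on the cassette. On agar, such calls can go wrong much more often than antibiotic calls. The evidence is sparse and gives us no rate for broth, so treat these calls as provisional until you have measured one.

Notice how little the automated checks can see. The threshold fits the parents, whose progeny may grow differently. Replicate wells reproduce the same bias. A ratio test accepts about 45 to 55 percent carriers here, and false positives offset false negatives. Yet with balanced alleles, a random, symmetric error rate e leaves only about 1 − 2e of that locus's effect and interactions. At one error in five, you keep sixty percent. Errors tied to slow growth can even manufacture interactions.

So give the robot another job, and make it the central one: PCR of the dsdAMX locus for all 400 clones, drawn from the stocks that feed the sizer. Each reaction contains a shared flanking primer, a cassette primer and a native-gene primer, designed to yield two distinguishable sizes. Reserve wells for both parents and for no template. Rerun anything without a product. Restreak anything with both products and check its ploidy, which itself affects cell volume.

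Next, amplify the antibiotic loci in around 30 clones representing all the classes, and go to the full set for any locus with a verified miscall. Use any available expression or sequence data to confirm the deletions too.

Then cross-tabulate growth calls with PCR calls, by direction of error, microplate and background. Resolve conflicts from single colonies. Store the reader's call, the molecular call and the final call individually, with unsettled cases missing. Retest segregation and model volume on the final calls. Once the reader has matched PCR across your genotypes in your broth, you can reasonably let it work alone.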